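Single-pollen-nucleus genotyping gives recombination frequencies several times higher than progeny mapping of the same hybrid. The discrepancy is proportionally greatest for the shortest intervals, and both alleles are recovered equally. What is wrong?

Your pollen assay most likely has a constant background of false recombinants. For example, an extra 0.4% makes a true 0.1% look five times higher but barely changes 10%. Background varies between assays and is not always this large, so check yours. Plot pollen frequency against progeny frequency: a slope near one with a positive intercept supports this explanation and estimates the background.

The likeliest source is two nuclei being scored as one, through clumping or chance co-occupancy. Opposite parental haplotypes then look recombinant if you detect only one allele per marker, or if alleles drop out. Both parents contribute equally, so allele ratios stay balanced. Filter the nuclei, gate tightly on DNA content and pulse width, check for clumps under a microscope, and load more sparsely. Ideally, score both alleles at both markers and reject anything with two alleles at either.

Next comes free DNA from broken nuclei, which can supply a stray allele. Gentler extraction and a wash or sort should reduce it. The third candidate is miscalling, especially after whole-genome amplification, because one wrong call creates an apparent crossover. Requiring two concordant markers on each side removes most of these. Replace any probe that separates the alleles poorly.

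The quickest test is to mix pollen from the two parents equally before extraction and run it beside the hybrid at three loadings, such as your usual one, a third and a tenth. Every recombinant in the mixture is false. A frequency that falls with dilution indicates chance co-occupancy or free DNA, and a nucleus-free supernatant will reveal the latter. One that persists suggests clumps or miscalls, and only miscalls should also appear in each parent alone. After fixing the cause, keep the mixture in every run and subtract its rate at matched loading, carrying through the uncertainty from both counts. Where background still rivals the signal, use wider intervals or rely on progeny.

If the controls are clean, check the map. Short intervals may rest on very few recombinants, and an F2 map averages male and female rates, so the fair comparison is a backcross with the hybrid as pollen parent.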